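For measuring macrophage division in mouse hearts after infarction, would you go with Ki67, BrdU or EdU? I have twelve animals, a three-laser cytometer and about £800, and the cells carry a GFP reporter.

I'd use EdU, because a short pulse captures local division before many labelled monocytes arrive from the marrow.

1. Buy a 50-test Click-iT Plus Alexa Fluor 647 flow kit, since standard click chemistry quenches GFP. It should fit your budget, but get a quote including about 20 mg of extra EdU.
2. Inject 50 mg/kg intraperitoneally two hours before harvest, around days 4 to 7 after infarction.
3. Stain for viability, CD45, CD11b, CD64, Ly6G and Ly6C, then fix in formaldehyde, permeabilise and click.
4. Pilot on one mouse, using marrow as the positive control and uninjected tissue for background.

Ki67 is the cheaper fallback and needs no injection, but it also marks recently divided recruits, and transcription factor buffers can lose GFP. BrdU mainly suits longer labelling through drinking water.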